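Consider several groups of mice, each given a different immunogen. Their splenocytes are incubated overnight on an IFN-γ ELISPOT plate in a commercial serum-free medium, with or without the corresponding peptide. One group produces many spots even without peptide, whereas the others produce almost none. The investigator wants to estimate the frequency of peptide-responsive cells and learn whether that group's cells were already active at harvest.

Let A count spontaneous secretors, M cells responding only to medium, P those responding only to peptide, and B those responding to either. No-peptide wells show A + M + B, and peptide wells add P. Subtraction therefore loses B, while background cannot isolate A. Because M and B depend on the immunogen, other groups' clean wells exclude nothing.

Now split each animal's cells between commercial medium and protein-free RPMI, which supports 24-hour assays. If background collapses only in RPMI while recall survives, it was medium-dependent, so use RPMI throughout. Persistent background makes activation in vivo more plausible, though unproven.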